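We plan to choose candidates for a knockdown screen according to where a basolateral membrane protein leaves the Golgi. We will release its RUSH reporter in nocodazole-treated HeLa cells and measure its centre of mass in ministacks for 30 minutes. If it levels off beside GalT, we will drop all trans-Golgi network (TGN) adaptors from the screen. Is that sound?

No. Set GM130 at 0 and TGN46 at 1. With fraction f at TGN46 and the rest at GM130, the centre is (1 − f) × 0 + f × 1 = f, which can coincide with GalT. Whether averaging explains real plateaus is unsettled, but apparently stalled cargo can reach the TGN later.

Chase to 60 minutes and, since your screen depends on the route, add immuno-electron microscopy at 25 and 40 minutes. Results differ between labs, so check whether your cargo passes GalT while Golgi signal remains substantial. If it does, keep the adaptors.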